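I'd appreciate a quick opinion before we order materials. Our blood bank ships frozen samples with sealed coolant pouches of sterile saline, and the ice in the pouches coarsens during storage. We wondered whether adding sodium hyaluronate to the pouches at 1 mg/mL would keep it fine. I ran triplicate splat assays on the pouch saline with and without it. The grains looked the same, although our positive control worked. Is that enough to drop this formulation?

Yes, provided the measurements agree with your impression. Saline-only assays can miss inhibition when an additive will be frozen in contact with cells, which may change its behavior. Your hyaluronate stays inside a sealed pouch of sterile saline, so you have already tested the relevant mixture.

Finish the standard analysis. Average the ten largest grains per field, divide the hyaluronate value by the saline value for each replicate, and check the spread. If the ratios cluster around one, record no detectable inhibition at 1 mg/mL and try another candidate.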